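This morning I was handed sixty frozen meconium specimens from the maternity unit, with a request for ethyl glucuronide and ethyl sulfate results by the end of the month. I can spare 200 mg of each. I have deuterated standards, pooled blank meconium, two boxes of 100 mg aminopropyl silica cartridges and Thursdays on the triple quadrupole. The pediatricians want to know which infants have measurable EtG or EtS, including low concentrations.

A rushed result could miss a low positive or misjudge its size, because eluting with ammonia in methanol would put meconium interferences in the vial with both markers. My solvent standards would give me no warning.

I need the matrix to stay bound while EtS leaves. Once I have loaded, rinsed with methanol and dried, I will therefore use 1 mL of 5:95 ammonium hydroxide (25%)/acetonitrile and save that as EtS. With EtG still on the cartridge, I can then flush out impurities using 1 mL of 1% formic acid in methanol and 1 mL of plain methanol. I have no grounds to trust that wash ahead of the ammonia, so the order stays fixed. After three minutes of vacuum, I will recover EtG with 1 mL of 3% formic acid in methanol. I must dry the two fractions apart to avoid making ammonium formate.

My cartridge brand may behave differently, so I will spike the blank pool first and measure every fraction, easing the acid wash if EtG turns up there. The pool will also supply my calibrators.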